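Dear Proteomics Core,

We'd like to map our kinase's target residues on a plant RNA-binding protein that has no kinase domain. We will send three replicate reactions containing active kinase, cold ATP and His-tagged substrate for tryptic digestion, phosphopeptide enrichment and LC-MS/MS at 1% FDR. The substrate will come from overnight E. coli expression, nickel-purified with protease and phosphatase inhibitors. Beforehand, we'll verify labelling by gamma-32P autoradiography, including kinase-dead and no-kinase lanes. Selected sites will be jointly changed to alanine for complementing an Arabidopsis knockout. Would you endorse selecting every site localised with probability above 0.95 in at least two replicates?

A localisation probability above 0.95 says that a phosphate probably sits on a particular residue, and the 1% FDR limits incorrect peptide identifications. Neither says which enzyme put it there. Every sample you propose to send contains active kinase, so your rule assumes that the substrate carried no phosphate before the reaction.

Autophosphorylation is unlikely because the substrate has no kinase domain, and your kinase-dead and no-kinase lanes will reveal contaminating kinase activity in the tube. However, autoradiography detects only phosphate added from labelled ATP. Anything acquired during overnight expression in E. coli is unlabelled and would leave those lanes perfectly blank. E. coli has its own serine, threonine and tyrosine kinases, and although their modification of a foreign protein is usually slight, your phosphatase inhibitors would preserve it and enrichment could make it readily detectable. Requiring two replicates would not exclude such sites, since they would recur in every reaction made from that preparation.

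This is only a risk, and most of your sites may well be genuine. The cost of a mistake is nevertheless high because you will mutate them together. An unnecessary alanine could disturb folding or RNA binding, and failure to complement would then be wrongly attributed to loss of phosphorylation by your kinase. Discovering that would take months of plant work, whereas a background measurement needs three more samples made from reagents you already plan to have.

We would therefore endorse the rule only with one addition. Please send three matched kinase-dead reactions, using the same substrate batch, cold ATP and incubation, for identical enrichment and LC-MS/MS. We will compare phosphopeptide intensities across the runs, since a missing identification alone does not establish absence. Select sites that meet your localisation and replication criteria and are also clearly increased by active kinase, and leave out those present at similar levels in both. If the controls show no phosphorylation, your original list can go forward unchanged.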